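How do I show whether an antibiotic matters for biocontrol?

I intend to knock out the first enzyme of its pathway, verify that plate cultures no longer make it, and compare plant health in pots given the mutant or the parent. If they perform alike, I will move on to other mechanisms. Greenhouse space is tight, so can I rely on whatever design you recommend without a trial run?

Early knockouts retain the later enzymes, so unchanged protection cannot exclude the antibiotic. You can rely on that logic now. Include an in-frame, same-background late-step deletion in your pots.

Also feed all three strains the intermediate in culture, with solvent and intermediate-only controls, measuring product and inhibition. Phloroglucinol at 50 µg/mL in potato dextrose agar restores DAPG in one GacA-deficient Pseudomonas protegens strain. Other systems need a plate trial for a non-inhibitory dose, and supply from potting mix remains unproven. Move on only if neither deletion weakens protection.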